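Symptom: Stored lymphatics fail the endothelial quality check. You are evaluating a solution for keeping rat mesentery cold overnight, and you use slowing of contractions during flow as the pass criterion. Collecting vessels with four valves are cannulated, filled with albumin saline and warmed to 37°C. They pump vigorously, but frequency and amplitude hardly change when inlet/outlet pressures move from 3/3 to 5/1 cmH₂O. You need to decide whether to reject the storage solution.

Likely cause: Even fresh, healthy segments of this length seldom pass that test. Flow equals ΔP/(pipette resistance + vessel resistance), so a long vessel probably experiences too little shear to release much nitric oxide.

Check: Apply 1–10 µM acetylcholine without L-NAME and look for a frequency drop of about 30%. Then test flow in a two-valve piece from the same tissue. If both work, suspect inadequate shear rather than storage injury.

Remedy: Base the quality check on two-valve segments, most of which respond unaided, and include fresh controls. If you must keep the length, add 1 mM L-arginine to the 0.5% albumin saline in the tubing, pipettes and lumen of both stored and fresh vessels. Most healthy ones should then contract less often and less strongly. Label these responses as enhanced.

Caution: Confirm nitric oxide involvement with 100 µM L-NAME in separate, unsupplemented two-valve vessels, because arginine often overcomes the blocker. The supporting evidence is limited and does not cover stored tissue, so try fresh vessels on your rig first.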